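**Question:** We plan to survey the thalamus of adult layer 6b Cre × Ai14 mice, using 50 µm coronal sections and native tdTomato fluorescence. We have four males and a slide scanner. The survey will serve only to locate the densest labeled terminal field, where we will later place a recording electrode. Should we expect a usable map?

**Best answer:** You will be judging many targets with one strength of label, which invites the question of what falls below detection. A test adequate for strong responders can leave weaker ones looking blank. For unknown reasons, a dose of the drug CX-5461 that stresses well-fed cancer cells can do nothing visible without glutamine, although a higher dose works. Likewise, Ai14 can display the thalamic pathway and miss the callosal one, probably because scattered axons are too faint. Claiming that a projection is absent would therefore require strong, unilateral viral tracing.

However, you want only the densest field, and overlooked stray fibers cannot change which that is. Expect clear thalamic labeling. Scan the sections as planned, and take your coordinates from the most heavily labeled field.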